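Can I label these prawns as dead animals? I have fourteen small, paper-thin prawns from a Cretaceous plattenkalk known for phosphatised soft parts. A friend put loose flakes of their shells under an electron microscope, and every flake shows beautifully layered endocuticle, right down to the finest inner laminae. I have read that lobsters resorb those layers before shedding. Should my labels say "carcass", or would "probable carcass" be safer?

Look for phosphatised muscle in each body, under visible and 365 nm ultraviolet light. Cuticle glows too, so glow alone proves nothing. Muscle means carcass. Its verified absence from a well-exposed body means moult, provided comparable prawns from those beds routinely preserve it. A missing carapace on an otherwise articulated, quietly and quickly buried body strengthens that call.

Your flakes support neither label, because thin-shelled prawn moults can keep even the fine inner laminae. How often they do is unknown. With lamination alone, write "indeterminate".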